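Can a more concentrated sample give less signal? In nuclear magnetic resonance, a folded protein that clumps loses the signals from its rigid core and looks unfolded. Dilution with mild detergent can bring them back. Crowding can thus spoil a measurement while the property being measured survives.

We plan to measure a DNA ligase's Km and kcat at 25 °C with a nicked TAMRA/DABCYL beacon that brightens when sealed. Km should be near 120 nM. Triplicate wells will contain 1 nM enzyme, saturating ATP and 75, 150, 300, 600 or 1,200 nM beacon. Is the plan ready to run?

The upper wells assume that a reporter behaves identically when crowded and when dilute, yet molecules that interact can lose signal as their numbers rise. Here fluorescence corresponds to the spectrum, and ligation to the folding that it might conceal. Understated upper rates would drag down both kcat and Km.

Revise the series. With at least one such beacon, fluorescence lags and apparent rates fall above about 300 nM, possibly through quenching between molecules, although limited gel evidence indicates no inhibition up to 1,200 nM. Clumping is unproven, so borrow the dilution and leave out the detergent. Use eight concentrations from 11 to 225 nM, accepting only about twice Km. Keep 300, 600 and 1,200 nM as diagnostic wells, and check any downturn by gel before fitting substrate inhibition.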